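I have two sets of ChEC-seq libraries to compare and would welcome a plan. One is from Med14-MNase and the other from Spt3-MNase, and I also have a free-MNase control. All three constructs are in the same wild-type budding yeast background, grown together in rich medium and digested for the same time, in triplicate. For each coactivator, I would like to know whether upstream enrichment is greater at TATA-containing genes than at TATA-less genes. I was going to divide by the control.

Divide each fusion's upstream signal by the free-MNase signal in the same window, as you intended. This matters because promoter classes can differ in accessibility, and an open promoter attracts cuts whether or not your protein is bound there.

That denominator becomes a problem in comparisons across genotypes, where a mutation can alter the expression or cutting of the free enzyme. A stronger control in the mutant then passes for weaker binding, even at equal sequencing depth, and the remedy is to reference each promoter to its gene's transcription end site within the library. Your strains share one wild-type background and one growth condition. No mutation is acting on the control, and both fusions get the very same denominator.

1. Assign genes to the two classes from an existing annotation before you inspect the signal.
2. For each gene in each library, total the cuts in the 500 bp upstream of the transcription start site, taking care with minus-strand genes.
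3. Express the totals as counts per million. Plot the replicates against each other and average those that agree.
4. Remove genes with so few control counts that their ratios jump between replicates. Use the same remaining genes for both fusions.
5. Calculate log2(fusion/free MNase) for Med14 and for Spt3.
6. View some known targets in a genome browser to make sure that each fusion stands clearly above the control.
7. For each fusion, plot the scores of the two classes, report the difference in medians, and apply a Wilcoxon rank-sum test.

Higher scores in one class indicate that the coactivator is more enriched over background there. Keep that comparison within each fusion. Two tagged proteins can hold the nuclease at different distances from DNA, so a larger score for Spt3 than for Med14 would not show that more Spt3 is bound.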